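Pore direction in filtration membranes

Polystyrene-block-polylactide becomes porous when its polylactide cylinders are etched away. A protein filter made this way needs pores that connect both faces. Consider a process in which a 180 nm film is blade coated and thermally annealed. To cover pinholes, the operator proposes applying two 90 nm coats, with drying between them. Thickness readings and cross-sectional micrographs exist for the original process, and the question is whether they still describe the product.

Equal thickness does not guarantee equal pore direction. If the lower coat survives, each layer may microphase-separate before chains mix across the boundary. The new domains then hinder diffusion, so an orientation chosen early can outlast a long anneal.

Begin by measuring thickness after each pass. Roughly additive values indicate a surviving layer, whereas substantial redissolution should weaken the effect. Next, anneal a lone 90 nm coat and determine its orientation, because this is the basis of the prediction. If its cylinders stand vertically, provisionally expect both layers to do likewise, register, and join into continuous channels.

A buried boundary differs from a substrate or free surface, so test how the layers join. Quench stacks and single 180 nm coats below the glass transition after about 5, 60, 300 and 1200 seconds at a temperature this polymer tolerates. Compare cross-sections for orientation and continuity. Lasting differences suggest kinetic trapping, even without a visible seam.

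The evidence comes from PS-b-PMMA, and separate early ordering is inferred. For polylactide copolymers, only this comparison can establish whether layering matters.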